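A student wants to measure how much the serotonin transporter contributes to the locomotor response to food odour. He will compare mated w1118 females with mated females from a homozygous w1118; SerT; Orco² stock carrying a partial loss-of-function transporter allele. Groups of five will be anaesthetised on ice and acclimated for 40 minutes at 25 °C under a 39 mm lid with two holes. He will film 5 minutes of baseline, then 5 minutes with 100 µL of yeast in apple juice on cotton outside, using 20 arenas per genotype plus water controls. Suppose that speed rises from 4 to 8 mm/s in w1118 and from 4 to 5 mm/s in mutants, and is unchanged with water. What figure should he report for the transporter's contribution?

The mutant stock also carries Orco², a null allele of the co-receptor that the fly's OR-family odorant receptors need in order to work. These females therefore differ from w1118 both in serotonin transport and in their ability to smell.

Could that account for a difference this large? It could. The food is outside the arena, so the flies must detect it by smell, and many of the esters and alcohols from yeast and apple juice are sensed through Orco-dependent receptors. Ionotropic receptors for acids and amines still function, so a weakened response is just what loss of Orco alone might produce. The defect is confined to the mutant group and pushes in the observed direction. Equal baseline speeds show that the mutants can walk normally, and the water controls show that the response depends on odour, but neither shows that the genotypes smell it equally well.

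He should therefore report no figure for the transporter's contribution. Speed rose by 4 mm/s in controls and 1 mm/s in mutants, a 75% smaller response, but that reduction belongs to the double mutant. SerT could account for all, some or none of it.

He should cross out Orco², backcross the SerT allele into w1118, and repeat the comparison, ideally with a SerT rescue. Because the allele retains some function, the result will measure the effect of partially reducing transporter activity.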